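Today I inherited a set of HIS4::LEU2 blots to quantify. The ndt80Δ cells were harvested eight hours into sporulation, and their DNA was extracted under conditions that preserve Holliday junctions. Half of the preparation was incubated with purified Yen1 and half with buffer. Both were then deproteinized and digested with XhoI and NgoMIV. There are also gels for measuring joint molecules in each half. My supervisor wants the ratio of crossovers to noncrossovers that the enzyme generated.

Is the buffer lane a fair background? I would distrust an untreated control if Yen1 had been induced inside arrested cells. Those cells keep making double-strand breaks, and the nuclease probably intercepts young intermediates that would otherwise become noncrossovers. Subtraction then exaggerates crossover bias unless breakage is shut off first.

Here, though, the enzyme met the DNA after extraction. Neither tube can initiate meiotic recombination or carry out repair, so the control gains no noncrossovers during incubation. Both halves started with the same products, and ordinary subtraction is right.

I will express the crossover and noncrossover bands as percentages of lane signal, subtract the buffer value from the Yen1 value for each, and divide the crossover difference by the noncrossover difference. As usual, I will check that joint molecules fell as products appeared and that the gains stand clear of blot noise.

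A ratio near one would mean little or no bias. I will report it as the behavior of purified Yen1 on extracted joint molecules from this hotspot.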